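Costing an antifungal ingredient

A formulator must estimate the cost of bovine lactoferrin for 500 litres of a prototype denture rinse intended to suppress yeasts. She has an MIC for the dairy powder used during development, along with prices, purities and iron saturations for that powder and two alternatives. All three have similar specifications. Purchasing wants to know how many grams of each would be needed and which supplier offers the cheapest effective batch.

Establish each lot's fragment profile before transferring a dose between suppliers. Use SDS-PAGE at roughly 2 and 100 μg per lane, supported by MALDI-TOF. The larger load exposes minor cleavage products. Mostly intact lactoferrin may require 8 to 16 times the dose of fragment-rich, low-iron powder despite equal spare binding capacity. An error that large can outweigh the price difference.

Because this factor comes from few products, and fragments are only its probable cause, budget from measured MICs. Assay every candidate as supplied, iron-depleted and iron-loaded in the same run, up to about 1,024 μg/ml, after remeasuring protein and iron. Comparing depleted samples shows the supplier's contribution. Comparing treatments of one lot shows whether an iron specification is also needed. Added iron can inactivate a good powder, but removing iron is unlikely to rescue a weak one.

For 500 litres, the baseline mass in grams is 0.5 × the as-supplied MIC in μg of powder per ml. Multiply by the price per gram, then verify the working dose in the rinse itself.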